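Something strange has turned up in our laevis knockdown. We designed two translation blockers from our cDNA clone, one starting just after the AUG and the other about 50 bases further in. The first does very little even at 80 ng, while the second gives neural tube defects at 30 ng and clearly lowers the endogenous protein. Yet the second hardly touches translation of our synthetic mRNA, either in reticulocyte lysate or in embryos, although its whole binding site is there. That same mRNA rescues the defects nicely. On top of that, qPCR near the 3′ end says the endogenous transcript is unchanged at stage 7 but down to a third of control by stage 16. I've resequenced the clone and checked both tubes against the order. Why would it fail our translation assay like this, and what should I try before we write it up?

I suspect your second oligo is really a splice blocker. Morpholinos rarely stop translation more than about 30 bases past the AUG, but one designed from cDNA may straddle an exon junction, where even half its length pairing with the pre-mRNA can sometimes cause intron retention. One wholly inside an internal exon can cause skipping. Either can introduce a premature stop and trigger nonsense-mediated decay. Intronless synthetic mRNA would escape and rescue, and already spliced maternal RNA would be untouched at stage 7, before the main onset of zygotic transcription.

1. Map both oligos onto the L and S genomic sequences, looking for a junction within or near the second site. Mismatches might also explain the first oligo's weakness.

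2. Run RT-PCR across the flanking exons on DNase-treated control and 30 ng morphant RNA from stages 7 and 16, and sequence any longer or shorter bands enriched in morphants. Include no-RT controls, plus an exon-intron primer pair, since a long retained intron may not amplify.

3. If you see only less normal product, repeat after two or three hours in about 100 µg/ml cycloheximide to stabilise decay targets. If splicing still looks normal, use intronic qPCR to test for reduced transcription, perhaps from loss of the expressing tissue.

4. Confirm the phenotype with a nonoverlapping splice blocker or F0 CRISPR against both homeologues.

If missplicing is confirmed, report it as a splice-disrupting knockdown. The protein loss and rescue remain valid, and the negative translation assay becomes supporting evidence.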